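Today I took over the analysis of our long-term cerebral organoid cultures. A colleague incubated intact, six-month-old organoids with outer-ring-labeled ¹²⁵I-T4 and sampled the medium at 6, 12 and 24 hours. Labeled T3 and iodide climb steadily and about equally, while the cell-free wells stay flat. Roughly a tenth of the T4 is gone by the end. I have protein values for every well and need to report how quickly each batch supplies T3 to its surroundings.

My first question is whether the product reaches the fluid that was sampled. In precursor-rich organoids near day 20, it may not, even with active deiodinase-2, and an empty trace would send me to a sonicate. Here T3 is plainly accumulating in the medium. The age at which release begins is unknown, but these cultures have shown that they release it. The matching rise in iodide also argues against much T3 being held back or destroyed.

I can therefore do the ordinary calculation. For each time point, I will take the fraction of counts in T3, subtract the cell-free value, and multiply by the pmol T4 supplied. I will double that to allow for label lost as iodide and correct for any volume removed during sampling. The slope against hours, divided by mg protein, gives the rate. Substrate use is comfortably below 20%.

After confirming that all wells had the same T4 concentration, I will average within batches and report net T3 release in pmol/mg/h.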